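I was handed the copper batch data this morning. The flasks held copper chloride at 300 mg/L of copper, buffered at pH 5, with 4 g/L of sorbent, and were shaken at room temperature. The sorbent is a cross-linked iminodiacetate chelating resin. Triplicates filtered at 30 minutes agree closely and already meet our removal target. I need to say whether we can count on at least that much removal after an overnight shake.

Could the copper come back out? That worry applies to solids that transform in the solution. ZIF-8 can shed around a fifth of its early uptake, although reports are mixed and I would check it with a day-long run. But this resin stays intact at pH 5 and binds copper strongly, so uptake should simply rise and level off. I will calculate it as usual, multiplying the concentration drop by volume and dividing by resin mass. I will label it as 30-minute uptake and give it as a reasonable lower bound for overnight removal.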